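An RNA sequencing analyst naturally assumes that doubling total reads doubles every gene's count. Many genes don't comply, so dividing by the total leaves trends that can create or conceal correlations between genes.

An enzymologist may likewise scale each drug-response curve to its own plateau. A topoisomerase variant on which the drug traps very few DNA breaks then looks fully sensitive. Both trust a basis of comparison whose behaviour they haven't inspected.

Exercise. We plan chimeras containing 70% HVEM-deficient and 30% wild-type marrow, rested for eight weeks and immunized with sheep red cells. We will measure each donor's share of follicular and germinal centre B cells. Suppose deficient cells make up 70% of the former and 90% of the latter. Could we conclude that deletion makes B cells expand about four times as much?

Solution. The ratio rises from 7:3 to 9:1, nearly fourfold, but its denominator is as unexamined as the read total or plateau. Wild-type cells compete with the mutants and can divide less in their presence. Their loss alone could produce these shares, so the claim risks greatly overstating mutant expansion. Only a relative advantage follows.

Replotting can expose the first two problems, but here we need new animals. Make a similar number of 70:30 littermate:wild-type chimeras in parallel, matching reference marrow, allotypes, dose and immunization. Count absolute germinal centre numbers, because shares, even corrected against controls, cannot show which side moved. Compare mutant with littermate counts to estimate mutant gain, and the two reference counts to estimate wild-type loss.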